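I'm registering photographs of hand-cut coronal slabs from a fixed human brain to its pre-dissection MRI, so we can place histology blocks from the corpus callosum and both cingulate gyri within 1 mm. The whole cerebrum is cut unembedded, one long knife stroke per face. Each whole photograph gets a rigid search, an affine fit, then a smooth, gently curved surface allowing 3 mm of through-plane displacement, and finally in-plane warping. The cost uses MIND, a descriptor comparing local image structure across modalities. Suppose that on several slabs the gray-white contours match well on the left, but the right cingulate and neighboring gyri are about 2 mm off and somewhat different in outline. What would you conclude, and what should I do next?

A good match on the left suggests that the slab position is about right and that MIND copes with the contrast. Glare or poor lighting could spoil one region, but would hardly change gyral outlines in the same place on several slabs. Could the right side simply have slid sideways on the table? Your in-plane warp should largely absorb that. A different outline points more toward a different section through the folds, meaning we are sampling the MRI at the wrong depth.

The tempting response is to allow more curvature. Yet the 2 mm you see is an in-plane error, so it does not show that the 3 mm depth limit is too small. And one long stroke should leave a fairly smooth face, which argues against knife steps.

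But that face is smooth only in the shape the brain had while being cut. Without embedding, the hemispheres can shift or rotate relative to each other, and the two cingulate gyri face each other across a fissure with only the callosum linking them below. A perfectly flat cut through shifted hemispheres maps back into the MRI as two surfaces with a step between them. Your gently curved sheet cannot make that jump, so it may settle on the left and sacrifice the right. Stronger in-plane warping could then make the wrong anatomy look convincing.

Local squashing of the right cingulate could produce a similar picture, but the explanations predict different things. If the hemisphere moved, giving it its own position and tilt should restore the outlines before any warping, probably with related offsets in neighboring slabs. Local damage would leave the mismatch in place.

I think relative movement of the hemispheres is the likeliest cause, though it is unproven. Mask left and right separately and refit each with its own pose and surface, allowing a jump across the fissure while keeping continuity through the callosum. Place the blocks once landmarks withheld from fitting agree within 1 mm in both cingulates and the callosum.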